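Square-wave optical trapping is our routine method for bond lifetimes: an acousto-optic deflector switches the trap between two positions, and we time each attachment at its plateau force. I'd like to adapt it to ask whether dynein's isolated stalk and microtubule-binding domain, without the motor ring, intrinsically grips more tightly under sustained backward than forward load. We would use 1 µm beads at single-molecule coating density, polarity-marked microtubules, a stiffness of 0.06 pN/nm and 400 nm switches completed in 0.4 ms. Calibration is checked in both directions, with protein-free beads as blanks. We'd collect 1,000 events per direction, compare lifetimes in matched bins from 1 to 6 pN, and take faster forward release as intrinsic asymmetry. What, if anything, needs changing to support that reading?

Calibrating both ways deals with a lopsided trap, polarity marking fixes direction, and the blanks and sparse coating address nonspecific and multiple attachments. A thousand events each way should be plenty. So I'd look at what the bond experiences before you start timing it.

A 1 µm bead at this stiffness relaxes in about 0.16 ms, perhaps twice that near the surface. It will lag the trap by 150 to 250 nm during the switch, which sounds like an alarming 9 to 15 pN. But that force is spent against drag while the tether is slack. Once the tether snaps taut, though, the bond goes from nothing to several piconewtons in a millisecond or so. Even without overshoot, that's thousands of piconewtons per second. I'd want to know whether the lifetime that follows depends on that start. A coiled coil and its binding site can adopt more than one arrangement, and a sharp forward tug might leave them in a different one from a gradual pull. You would then have matched forces without having matched the states being timed.

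That is only a suspicion as far as logic goes. It took measurement to find that jumps can make an isolated dynein stalk let go faster forward, while slow pulls look about symmetric. The basis is slim, the cause unproven, and no safe rise time is established. More events wouldn't help, since every one begins with the same tug.

So I'd measure it with ramps. Park the trap and drive the stage back and forth at 90 nm/s, which at your stiffness gives about 5 pN/s. Compare forward and backward rupture forces for molecules that bound at zero load. Include the complete motor domain without nucleotide, to show the ramps can detect a real asymmetry. Claim an intrinsic preference only if your fragment shows one there too.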